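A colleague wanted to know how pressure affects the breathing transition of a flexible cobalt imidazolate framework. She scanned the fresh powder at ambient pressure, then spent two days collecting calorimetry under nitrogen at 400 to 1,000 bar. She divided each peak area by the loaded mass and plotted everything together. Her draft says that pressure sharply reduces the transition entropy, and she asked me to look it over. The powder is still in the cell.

The plot may compare two different materials. Nitrogen that enters a flexible framework can change it lastingly within hours, far below published collapse thresholds. The transition can move by tens of kelvin, and much of the powder can stop transforming, partly by becoming a dense polymorph. Dividing by loaded mass would then make lost material look like lost entropy.

Before keeping that conclusion, she should rescan the recovered powder at ambient pressure, searching widely for a weak, displaced peak. She also needs quantitative diffraction above and below the transition. With both fractions expressed per total mass, the active share is f = 1 − w(dense) − w(untransformed). She should report the entropy change per total mass alongside that value divided by f. The latter is a lower bound if any inactive material goes uncounted.

The new ambient scan is the proper companion to her pressure runs, although only pressurized points belong in the slope fit, because gas may escape on venting.

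This behavior is known from ZIF-4(Zn) in nitrogen. Exposing fresh portions for increasing times and rescanning them will show whether her framework shares it.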